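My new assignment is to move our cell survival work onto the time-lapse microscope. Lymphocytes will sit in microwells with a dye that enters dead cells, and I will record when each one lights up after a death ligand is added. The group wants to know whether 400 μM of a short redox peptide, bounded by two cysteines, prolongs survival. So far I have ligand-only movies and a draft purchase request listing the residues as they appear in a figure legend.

The purchase request needs fixing before I book the microscope. Figure legends often drop terminal modifications, and a bare sequence will get me free ends. That could reverse my survival curves, because a peptide like this can protect when capped and be severely toxic when uncapped. From uncapped material at 400 μM, I would expect deaths even without ligand.

I will look up the full methods, request N-terminal acetylation and C-terminal amidation for the peptide and its serine control, and confirm Ac- and -NH2 on delivery.

Little is established about how much uncapped peptide is harmful or which end is responsible. I will therefore film a peptide-only series spanning 10–600 μM, with the same medium, loading density and recording time. A usable dose must leave survival at roughly 90% of untreated or better.

For the real movies, I will reduce the capped peptide with dithiothreitol, equalize reductant across chambers, and deliver peptide and ligand together. I also want ATP from a parallel plate, since cells that exclude dye may simply be dying later.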